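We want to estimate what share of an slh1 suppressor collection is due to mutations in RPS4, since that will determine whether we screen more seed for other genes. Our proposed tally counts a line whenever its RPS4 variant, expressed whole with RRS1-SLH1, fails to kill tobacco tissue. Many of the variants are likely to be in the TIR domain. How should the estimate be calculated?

Each count arises from two filters: a plant must escape stunting, and its variant must then fail in tobacco. Roughly one suppressor-derived TIR substitution in three can slip through the second, so the tally risks running low. A38V and L101F, for example, retain killing with RRS1 but lose it as isolated domains.

Therefore also assay TIR variants as GFP-tagged residues 1–250, alone, against wild type, confirming accumulation at two days and scoring at three. The candidate share is the number of lines failing either format divided by all lines. Confirm those candidates by crosses before counting them as causal, and base the screening decision on that figure.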